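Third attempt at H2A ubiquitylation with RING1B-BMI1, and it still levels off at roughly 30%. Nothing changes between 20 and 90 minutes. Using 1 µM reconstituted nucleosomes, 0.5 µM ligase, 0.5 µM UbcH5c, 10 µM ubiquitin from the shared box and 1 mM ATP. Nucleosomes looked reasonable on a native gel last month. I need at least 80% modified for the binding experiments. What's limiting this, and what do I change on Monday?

My best bet is that the supply of charged E2 runs out, most likely because free ubiquitin is exhausted. You have 2 µM H2A, ligase autoubiquitylation and chain formation compete for ubiquitin, and the shared stock may be weaker than labelled.

On Monday, run the usual reaction for 20 minutes, then split it. Leave one portion alone and give the others one addition each for another 40 minutes:

1. Add 50 µM untagged ubiquitin from a fresh, verified stock. Rescue means you need more or better ubiquitin.
2. Add 3 mM fresh MgATP. Rescue suggests degraded ATP or contaminating ATPase, so include creatine phosphate and creatine kinase in future.
3. Add 100 nM E1 and 1 µM UbcH5c. Rescue means these are losing activity and need topping up.
4. Add 0.5 µM ligase. Rescue points to ligase inactivation, so add it in stages.
5. Add everything together, in case two components are limiting.

If even the last portion stays at 30%, suspect the nucleosomes. RING1B-BMI1 needs an intact particle with an accessible acidic patch, and last month's gel won't reveal deterioration since then. Rerun the native gel that morning, and repurify or reconstitute if you see free DNA, extra species or aggregates.

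Alongside this, try a small reaction with 1 µM nucleosomes, 100 nM E1, 1.5 µM UbcH5c, 1.5 µM ligase, 50 µM fresh untagged ubiquitin and 3 mM ATP. Use 50 mM HEPES pH 7.5, 5 mM MgCl2, 1 mM DTT and 75 mM total NaCl, counting salt from the stocks because it weakens nucleosome binding. Sample at 20, 45 and 90 minutes at 30°C, and stop before diubiquitylated H2A builds up. Quantify loss of unmodified H2A against H4, since antibodies may recognise the modified form differently.

If you still fall short, use cleavable His-tagged ubiquitin to enrich modified nucleosomes, bearing in mind that singly modified particles will copurify. A His6 tag can suppress modification of some substrates, and H2A may or may not be one, so compare it with untagged ubiquitin before scaling up. Either way, remove the ligase before your binding experiments, as it competes for the acidic patch.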